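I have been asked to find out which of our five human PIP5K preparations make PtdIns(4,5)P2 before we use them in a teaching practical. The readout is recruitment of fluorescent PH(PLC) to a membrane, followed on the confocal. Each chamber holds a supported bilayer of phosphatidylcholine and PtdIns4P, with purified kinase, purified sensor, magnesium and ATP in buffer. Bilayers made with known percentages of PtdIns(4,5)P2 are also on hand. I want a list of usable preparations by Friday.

My first thought is whether a dark membrane could conceal an active enzyme. That happens in Arabidopsis roots, where PH(PLC) can stay in the cytosol although an induced kinase has made a great deal of product. Nobody has settled why, though competition from endogenous proteins and fast turnover are candidates. If I were sorting plant lines, I would measure extracted lipids from all of them.

My chambers, however, contain only defined components. There is no pool of cellular proteins to occupy the product, and no phosphatase or phospholipase to remove it. PH(PLC) binding is an established readout on such bilayers, so I can use recruitment as planned.

I will image the known bilayers first to find the range over which fluorescence follows lipid content. Then I will add equal amounts of each preparation, record time courses at fixed settings, and subtract a control without ATP. Preparations that give a repeatable, ATP-dependent increase go on Friday's list, and I can compare their rates within the calibrated range. This job does not call for radiolabeling.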